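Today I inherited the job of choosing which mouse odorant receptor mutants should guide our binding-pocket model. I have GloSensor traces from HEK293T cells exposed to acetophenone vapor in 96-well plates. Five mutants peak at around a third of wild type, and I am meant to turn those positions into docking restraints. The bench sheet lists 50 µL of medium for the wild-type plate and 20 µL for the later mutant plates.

I cannot assign contacts yet, because the smaller volume alone could produce a drop this large. Faster diffusion would seem to favor the mutants, but thinning the medium actually depresses vapor responses. I will rerun wild type and mutants together, all at 50 µL, in three independent experiments, and compare peaks after subtracting matching unstimulated wells. Simply tripling the old values would be unsafe, since the size of the penalty is poorly established across receptors. Only defects that persist at equal volume will be candidates for docking restraints.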